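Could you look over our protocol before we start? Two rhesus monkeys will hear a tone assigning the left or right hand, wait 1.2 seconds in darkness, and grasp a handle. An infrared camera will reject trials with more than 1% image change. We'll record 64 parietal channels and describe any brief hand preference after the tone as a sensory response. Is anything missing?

Your interpretation assumes that whatever escapes rejection is alike in both conditions. But discarding large events does nothing to balance the small ones, which can keep tracking the condition and contribute to the measured contrast.

A monkey that faintly readies the assigned hand would give you activity locked to the tone, possibly arising from the movement or its feedback. You would then credit parietal cortex with too much sensitivity to the sound. That explanation is unproven, but instruction-specific motion can get past a 1% threshold.

Add a behavioural test. Keep continuous traces of both hands, zeroed before the tone. For each monkey separately, try predicting the assigned hand from accepted-trial motion during cue and delay, using cross-validated linear discriminant analysis with a shuffled-label comparison. Where prediction beats chance, call the tuning possibly movement-related. Then check whether the brief response also occurs in a monkey with uninformative traces.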